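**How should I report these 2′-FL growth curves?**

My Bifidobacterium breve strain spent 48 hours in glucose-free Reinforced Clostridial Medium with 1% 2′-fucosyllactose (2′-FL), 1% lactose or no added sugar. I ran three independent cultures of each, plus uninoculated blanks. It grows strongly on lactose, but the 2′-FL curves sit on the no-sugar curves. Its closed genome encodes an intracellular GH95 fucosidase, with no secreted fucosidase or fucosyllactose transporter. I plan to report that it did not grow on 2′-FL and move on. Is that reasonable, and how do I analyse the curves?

Yes, that is reasonable. A flat curve can mislead when a strain has the means to reach the sugar but the basal medium hides its use. Some clostridia, for example, look negative in your broth yet consume 2′-FL in yeast-Casitone medium. A GH95 gene raises that suspicion mainly when the enzyme is predicted to be secreted or the strain also has a fucosyllactose transporter. You would then need another medium and a residual sugar measurement.

Your genome removes that reason for suspicion. The enzyme is inside the cell, and there is no transporter to deliver 2′-FL to it. This arrangement is common in B. breve, and such strains are not expected to grow alone on the sugar. Changing the broth will not supply the missing genes, so proceed with the ordinary analysis.

1. Subtract the matching uninoculated blank from each reading.
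2. Calculate the area under each curve over the full 48 hours. For every interval, multiply the mean of the two readings by the elapsed time, then add the intervals together.
3. For each independent replicate, subtract the no-sugar area from the 2′-FL area. Do the same for lactose.
4. Report the mean differences with their spread. Lactose should stand well clear of replicate variation, confirming a healthy inoculum.
5. If the 2′-FL difference lies within that variation, state that the strain showed no additional growth on 1% 2′-FL in monoculture. Name the medium and incubation time, and note that this agrees with the genome.

Keep the statement about growth, since you did not measure whether the sugar stayed intact. It also applies only to the strain on its own, which might still benefit from lactose released by neighbours in a mixed community. With that wording, you can move on without screening more media.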